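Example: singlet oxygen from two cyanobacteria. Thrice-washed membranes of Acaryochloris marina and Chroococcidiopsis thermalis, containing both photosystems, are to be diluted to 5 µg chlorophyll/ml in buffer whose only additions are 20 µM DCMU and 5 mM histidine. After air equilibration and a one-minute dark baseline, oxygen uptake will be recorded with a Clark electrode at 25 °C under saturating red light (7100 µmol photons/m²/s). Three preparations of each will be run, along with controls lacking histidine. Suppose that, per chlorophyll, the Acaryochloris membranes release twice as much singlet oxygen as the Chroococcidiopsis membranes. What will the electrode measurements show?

The electrode detects singlet oxygen indirectly. Left alone, most singlet oxygen relaxes to the ground state and causes no net change, whereas reaction with histidine removes oxygen from solution. With a rate constant of roughly 5 × 10^7 per molar per second, 5 mM histidine traps at about 2.5 × 10^5 per second, comparable to the decay rate in water. Roughly half of the singlet oxygen reaching the buffer is therefore captured. Capture is incomplete, but the buffer is identical for both species, so the fraction should be the same and the ratio preserved.

The main competing possibility is oxygen exchange by other routes, particularly reduction at Photosystem I, whose abundance may differ between the membranes. To distort a twofold difference, this would have to be both substantial and dependent on histidine. Sustained reduction needs an electron supply, however. DCMU blocks delivery from Photosystem II and also suppresses oxygen evolution, washing removes soluble donors and respiratory substrates, and no ascorbate or similar donor has been added. Histidine is a poor donor to Photosystem I. Residual uptake from oxidation of lipids and pigments, along with light-induced electrode drift, is largely accounted for by the controls lacking histidine.

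The intense light could also bleach pigments and bend the traces over time, possibly at different rates in the two species. That favours using early slopes but should not erase the difference. The dilute suspensions shade themselves little, and air-equilibrated buffer holds about 250 µM oxygen, ample for uptake of roughly a few to tens of micromolar per minute.

Both preparations should show light-dependent oxygen consumption that is enhanced by histidine. After subtraction of the dark baseline and the rate without histidine, Acaryochloris should consume oxygen about twice as fast per chlorophyll as Chroococcidiopsis. The absolute rates will understate total singlet oxygen production, but the comparison should hold.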